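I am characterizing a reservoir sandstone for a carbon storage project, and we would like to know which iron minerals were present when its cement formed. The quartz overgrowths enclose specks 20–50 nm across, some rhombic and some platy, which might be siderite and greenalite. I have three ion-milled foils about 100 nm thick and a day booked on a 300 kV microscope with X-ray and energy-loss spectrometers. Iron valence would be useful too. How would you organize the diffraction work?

Quartz generally turns amorphous under a 200–300 kV beam sooner than the siderite or greenalite inside it. You should exploit that, because your specks share their beam path with cement. Keeping the dose minimal would leave quartz dominating each pattern, and striking out its reflections would still leave spots from electrons diffracted once by each crystal.

The selectivity is known from practical work on chert, with no measured thresholds, so check it on a speck you can spare. If that speck fades as fast as its host, switch to low-dose nanobeam diffraction on grains reaching both foil surfaces. Otherwise, proceed in this order.

1. Calibrate on untouched quartz, using 4.26 and 3.34 Å, and photograph the overgrowth textures, which you cannot recover afterward.
2. Measure valence now with a defocused probe, or reserve other grains for it. A grain can keep diffracting after its chemistry changes.
3. Save a pattern of the untreated target.
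4. Bathe the speck and all the cement in the selected area at ordinary imaging intensity, checking diffraction at intervals. Condense gradually if needed, but never to a point, which can harm greenalite.
5. Stop as soon as the quartz spots have dissolved into a halo near 4 Å while the speck's remain sharp. This is the decisive step. Log flux multiplied by time to guide later exposures.
6. Before tilting, compare with your saved pattern. Genuine reflections hold their positions, and those involving quartz disappear. Fresh ones at 2.97 and 2.53 Å point to magnetite from decomposition.
7. Orient the grain and record, using a nanobeam for crowded specks. Treat any crystalline quartz that tilting introduces, and blank the beam between exposures.
8. Index spacings and angles on several specks. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å. Turn plates edge-on, with camera length and beamstop set to resolve 0.43 nm⁻¹. Report greenalite only if the roughly 23 Å superlattice accompanies the 7.2 Å spacing, which other clays share.
9. Finish with X-ray spectra, taking silicon ratios only from grains spanning the foil, since amorphous cement still contributes silicon.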